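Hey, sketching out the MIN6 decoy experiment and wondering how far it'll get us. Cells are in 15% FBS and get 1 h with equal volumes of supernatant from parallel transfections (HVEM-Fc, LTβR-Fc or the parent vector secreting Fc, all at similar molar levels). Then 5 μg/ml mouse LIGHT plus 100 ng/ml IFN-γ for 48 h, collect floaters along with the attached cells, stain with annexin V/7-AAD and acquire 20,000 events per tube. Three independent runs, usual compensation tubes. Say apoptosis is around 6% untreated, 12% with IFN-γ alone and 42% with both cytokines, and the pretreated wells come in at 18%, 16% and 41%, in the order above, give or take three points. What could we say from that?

I start with annexin V staining being best suited to suspension cells, which arrive single and undamaged. MIN6 cells grow in adherent clumps, so dissociation could create false positives. But untreated cells read only 6%, floaters are retained, and handling would have to add over twenty points selectively to explain the gap between Fc and the decoys. That seems unlikely.

I also wonder whether supernatants contain enough decoy, since 5 μg/ml LIGHT is roughly 80 nM trimer. A shortage would weaken protection, though, so it could explain the small residual without undermining the rescue. Could conditioned medium or Fc itself protect? The matched control gives 41% against 42%, which answers that.

So I'd say both HVEM-Fc and LTβR-Fc block most of the apoptosis that LIGHT adds to IFN-γ, cutting a 29-point excess to six and four points, or roughly 80–85%. That supports LIGHT itself, rather than a contaminant, as the active ingredient. I wouldn't rank 18% against 16%. Both decoys capture the same ligand in solution, so identifying which cellular receptor carries the signal would take receptor knockdown or selective blocking antibodies, and claiming synergy would need a LIGHT-only well.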